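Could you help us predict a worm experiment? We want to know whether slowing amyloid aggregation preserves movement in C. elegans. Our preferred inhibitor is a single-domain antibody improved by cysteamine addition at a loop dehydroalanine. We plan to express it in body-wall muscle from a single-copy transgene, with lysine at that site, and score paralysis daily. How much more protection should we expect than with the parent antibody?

Your expectation comes from a molecule finished in a tube, whereas the animal will build its own approximation. Potency doesn't necessarily travel between such versions, because synthesis can leave differences in geometry that a comparison of charge and size overlooks.

The worms will make an all-L loop. Your inhibitor contains both D and L at the modified position, and its loop may have shifted during the reactions. Either might account for the improvement, though that remains unproven. If the worms became paralyzed on schedule, you might decide that stronger inhibition doesn't help, without ever having supplied a stronger inhibitor.

Plan on no extra protection, and don't assume even the parent's level. An adduct's gain can be absent from the encoded lysine version, although evidence from one antibody site can't give you the odds. Before making lines, purify the lysine protein and run it in one aggregation dilution series with the parent, the adduct and a lysine sample put through the same chemistry. Build the transgene only if the untreated mutant matches the adduct in dose response and mechanism. Otherwise, explore delivering the modified protein itself.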